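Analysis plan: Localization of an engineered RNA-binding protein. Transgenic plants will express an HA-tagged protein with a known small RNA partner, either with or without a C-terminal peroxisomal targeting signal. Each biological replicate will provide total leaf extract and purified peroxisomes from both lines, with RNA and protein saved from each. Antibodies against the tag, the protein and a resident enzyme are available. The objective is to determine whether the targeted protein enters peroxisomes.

We will score import by whether the partner RNA reproducibly appears in peroxisomes only when the signal is present. Both lines must contain that RNA in total extract and show comparable marker recovery. A weak fusion band will not overturn a positive result, because HA-tagged proteins abundant in total extract can deliver efficiently yet barely register in peroxisomes, even with protein-specific antibodies. Fusion blots will receive more peroxisomal protein than marker blots, in reported amounts chosen by a loading series. If neither cargo nor fusion is detected, import will remain unproven.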